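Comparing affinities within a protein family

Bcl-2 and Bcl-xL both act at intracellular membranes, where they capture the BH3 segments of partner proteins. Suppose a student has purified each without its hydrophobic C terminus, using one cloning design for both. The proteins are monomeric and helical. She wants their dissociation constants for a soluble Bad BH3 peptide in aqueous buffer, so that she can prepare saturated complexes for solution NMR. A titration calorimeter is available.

Deleting a tail anchor is risky when the measured activity takes place at a membrane. In channel recordings or liposome assays, Bcl-xL can lose potency while remaining folded, and the behavior of Bcl-2 is no guide. This student, however, is measuring peptide binding in solution. The binding groove lies within the domain she has purified, and the same constructs will go into the NMR tube. She should use them as they are.

Bring protein and peptide into identical buffer and determine their concentrations accurately. Start with about 10 µM protein in the cell and 100 µM peptide in the syringe. Run peptide into buffer as well, subtract the heats of dilution, and fit a single-site model. The stoichiometry should be close to one.

If protein concentration divided by Kd exceeds about 1,000, the transition is too steep for a reliable affinity, and a displacement titration is needed for an exact value. For binding that tight, a slight molar excess of peptide will saturate the NMR sample. Report the construct boundaries with each constant.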